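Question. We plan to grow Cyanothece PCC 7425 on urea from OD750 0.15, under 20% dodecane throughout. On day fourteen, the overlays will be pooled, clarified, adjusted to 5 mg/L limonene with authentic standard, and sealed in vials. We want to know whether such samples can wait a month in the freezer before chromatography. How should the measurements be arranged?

Model answer. The cells meet a solvent and a particular diet together, and something tolerated alone can be harmful in combination. Indeed, dodecane barely affects this strain on nitrate, but lowers growth and yield in dilute urea cultures, which is why production runs delay it for about 72 hours.

To mislead us, however, that inhibition must influence the comparison. Here every vial comes from one pool, brought to a set concentration after the cells are gone. Poor growth cannot create a difference between fresh and stored vials.

Keep the overlay as planned. Assign vials randomly to immediate analysis or to one, two or four weeks of freezing, with at least three per time. Calibrate with fresh standards on each occasion, and report the percentage retained with a confidence interval.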